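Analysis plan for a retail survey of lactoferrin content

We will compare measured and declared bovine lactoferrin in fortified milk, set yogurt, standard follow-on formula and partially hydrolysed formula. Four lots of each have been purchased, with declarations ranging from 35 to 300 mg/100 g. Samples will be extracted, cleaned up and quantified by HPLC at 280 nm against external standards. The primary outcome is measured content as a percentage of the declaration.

No product will be compared with its label until its spike recovery is known. Unequal losses during extraction and heparin cleanup would otherwise look like differences in fortification.

Portions will receive 25–500 mg/100 g before two extractions in warm 0.2 M phosphate, pH 8. Percentage recovery will be 100 × (spiked result − unspiked result) / amount added. This buffer is frequently adequate, but interlaboratory experience with partially hydrolysed formula is very inconsistent, and the explanation remains untested.

Products recovering less than 90% will be reanalysed in freshly made phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20, brought finally to pH 6.0. Urea at this level preserves capture. We will introduce the additives as a set, since individual screening can miss their joint benefit, and check homogenate pH, since recovery with them declines towards pH 8. Products below 100 mg/100 g will receive two or three pooled extractions.

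Because this formulation has single-laboratory support, we will confirm binding of standards and repeat the spikes before adopting it. Results will be reported as heparin-binding lactoferrin.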